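Loosely held material moves when something drags on it, and can then be measured in the wrong place.

Cell biologists print gene-delivery particles in tiny islands, intending each island's cells to receive one gene. Rinsing the array can put genes in the wrong islands, possibly because the liquid carries particles or poorly attached cells across the gaps.

Microbiologists pour bacteria in molten agar over spots of antimicrobial. Some peptides then inhibit growth far from their source, probably swept there by the pour. In both settings, handling can pass for biological spread.

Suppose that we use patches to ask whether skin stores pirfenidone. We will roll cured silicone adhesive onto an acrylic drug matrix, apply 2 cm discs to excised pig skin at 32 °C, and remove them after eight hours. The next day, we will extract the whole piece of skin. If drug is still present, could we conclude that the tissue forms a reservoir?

Removal tugs on a layer that was merely pressed into place, and whatever it leaves behind joins the sample. Peeling acts here as the rinse or pour does, although the force is different. Laminated silicone bonds poorly to this kind of matrix and can remain on the skin, where any drug it holds would be credited to the tissue. The excess might be small, since pirfenidone dissolves poorly in silicone, but detection alone would not establish a reservoir.

Make the patches by curing liquid silicone directly on the acrylic, which probably lets it anchor before setting. Dry the matrix below 1% residual solvent, coat at 15–20 mg/cm² rather than a marginal 10, and heat for 20 minutes at 80 °C. Peel trial discs off spare skin first. If silicone transfers, revisit drying, thickness and cure before extracting anything.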